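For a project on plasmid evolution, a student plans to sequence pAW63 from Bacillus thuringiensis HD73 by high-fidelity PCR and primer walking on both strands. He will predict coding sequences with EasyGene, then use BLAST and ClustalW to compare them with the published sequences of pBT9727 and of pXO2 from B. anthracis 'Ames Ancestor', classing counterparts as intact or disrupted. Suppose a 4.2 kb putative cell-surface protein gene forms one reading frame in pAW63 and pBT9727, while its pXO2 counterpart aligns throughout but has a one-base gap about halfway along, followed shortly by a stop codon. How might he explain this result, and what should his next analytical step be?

I start with what a one-base gap does. It shifts the reading frame, and in AT-rich Bacillus DNA a stop codon should follow quickly, so the gap and the stop represent one event. A protein of about 1,400 residues would be cut to roughly 700, losing any C-terminal anchor. Since two related plasmids share the long frame, a deletion in the pXO2 lineage is the simplest history.

Could the missing base be an error in the reference? It would take only one miscall, and I would look at whether it lies in a homopolymer run. But Ames Ancestor is a finished, high-quality reference. At a rough error rate of one per 100,000 bases or better, I would expect at most about 0.04 errors in this gene, with only some being deletions. Real frameshifts are common in B. anthracis, so a true mutation is considerably likelier. An error in the student's own sequence is less plausible still, because he reads both strands and pBT9727 independently agrees.

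I also wonder about an annotation artefact, since EasyGene might split the pXO2 gene into two shorter coding sequences. That could confuse a gene count, but it cannot create a gap in the nucleotide alignment, and a predicted downstream fragment would not show that it is expressed.

I would therefore class the pXO2 counterpart as disrupted, a probable pseudogene arising from a single-base deletion, perhaps recently given the otherwise complete alignment. Relaxed selection is a reasonable hypothesis, although the sequence alone cannot establish why the gene was lost. His next step should be to align this region with other independently sequenced pXO2 copies. If they share the gap, as I expect, that confirms it and places it before those strains diverged. If only close Ames relatives share it, it is more recent, and only if it is unique to this record would I go back to the underlying reads.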